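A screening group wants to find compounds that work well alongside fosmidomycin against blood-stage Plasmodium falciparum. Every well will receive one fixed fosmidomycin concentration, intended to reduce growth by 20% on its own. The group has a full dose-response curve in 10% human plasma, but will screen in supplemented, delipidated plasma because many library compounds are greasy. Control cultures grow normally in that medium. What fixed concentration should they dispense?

Growth requires prenylation, fed by synthesis S and salvaged prenols V. In a simple illustrative model, supply at drug concentration C is S/(1 + C/K) + V, where K halves synthesis.

Without drug, S suffices, so control growth reveals nothing about V. If growth halves at supply T, with V below T, then IC50 = K[S/(T − V) − 1]. Reducing V therefore lowers the IC50.

Even 10% plasma contributes appreciably to V, probably as geranylgeraniol, and delipidation lowers the IC50 roughly threefold. V does not reach zero in either delipidated plasma or lipid-rich albumin medium.

For Hill slope h, fractional growth is 1/[1 + (C/IC50)^h]. Setting this to 0.8 gives C = IC50 × 0.25^(1/h). With an unchanged slope, the screening dose is thus about one third of the whole-plasma dose. Keeping the old dose would inhibit too strongly.

Because evidence for threefold is limited, measure before dispensing. Run whole and dialyzed, supplemented, delipidated portions of the same plasma together. Center the latter's twofold dilutions on one third of the old IC50, spanning sixteenfold each way, and calculate C from the newly fitted IC50 and h.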